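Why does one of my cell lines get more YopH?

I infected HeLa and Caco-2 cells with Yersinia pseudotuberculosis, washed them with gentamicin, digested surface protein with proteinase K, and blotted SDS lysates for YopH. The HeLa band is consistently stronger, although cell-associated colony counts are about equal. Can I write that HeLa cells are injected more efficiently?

Best answer: Not yet. The protease also spares YopH held or secreted by internalized bacteria, and uptake can differ severalfold despite equal binding. Your colony counts pool both populations.

On matched slides, stain external bacteria before permeabilizing, then permeabilize and stain all bacteria in another color. Those with only the second color are internal. Count each population per cell and compare the between-line ratios with your band ratio. If YopH follows the internal count, report more cell-associated effector accompanying more internalization. If uptake is similar or negligible, your interpretation is reasonable.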